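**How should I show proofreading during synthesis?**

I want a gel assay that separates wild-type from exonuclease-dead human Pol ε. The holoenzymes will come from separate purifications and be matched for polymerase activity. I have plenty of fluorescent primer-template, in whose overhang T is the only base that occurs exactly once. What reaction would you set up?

**Best answer**

Separate purifications raise the worry of unequal activity, but your matching covers that.

The usual approach, omitting one nucleotide, tests an editor at a single site, and an error that slips past editing would make both enzymes look alike. Human Pol ε can do this at template C, where wild type mainly inserts A and reads through as well as the dead enzyme. That requires forcing the error opposite C, however, and yours will be opposite T, which, like A and G, reveals proofreading.

So run an ordinary omission assay. Leave out dATP, supply the other three at 200 µM each, and use a several-hundredfold DNA excess. Sample each minute for four minutes at 37 °C. Labs' findings on these base preferences vary, so confirm from your two sets of lanes that wild type gives the lower percent bypass.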